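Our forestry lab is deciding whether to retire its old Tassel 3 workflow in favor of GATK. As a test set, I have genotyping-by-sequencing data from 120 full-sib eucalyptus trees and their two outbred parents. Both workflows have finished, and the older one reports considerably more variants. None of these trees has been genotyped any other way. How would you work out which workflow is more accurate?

Most people would intersect the files and check inheritance at segregating markers. That discards the sites where the workflows may differ most, because excess heterozygous calls mainly make invariant positions look polymorphic. The gap in spurious SNPs can exceed tenfold despite strict genotype quality (GQ) filtering. Evidence for that size is limited and involves old software, so check your own complete files.

First drop unrelated or poorly sequenced trees, repeats and fixed alternative sites. At each of several GQ cutoffs, retain sites with at least 80% of trees called. Compute Ho, the heterozygous fraction of called trees, and MAF, minor allele copies divided by twice the called trees. Then score the sites as follows.

| Site statistics | Cross | Errors |
|---|---|---|
| Ho <0.2 | AA×AA | All minor-allele carriers |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor-allele homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous progeny, heterozygous parents |

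Yield is the number of calls in the middle two classes. Compare workflows at matched yield, keeping AA×AA errors separate from mappable errors. Judge AA×aa on its own, since a bias toward heterozygotes looks excellent there.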